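Dear colleague,

Tests with a common blind spot can be unanimously wrong. Milling a fragile drug with a carrier can destroy much of it, probably through heat and shear. Yet thermal, diffraction and infrared tests may all suggest successful packaging, because none establishes that the drug is intact. That takes a separate assay.

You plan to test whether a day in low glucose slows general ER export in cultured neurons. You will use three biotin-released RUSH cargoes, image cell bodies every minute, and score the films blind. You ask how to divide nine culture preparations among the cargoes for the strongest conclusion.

Your cargoes resemble those three tests, since none separates release from transport. Should low glucose hinder biotin uptake or unhooking, every preparation would add confidence to an exaggerated export defect.

I can only suspect this in neurons. In long-starved epithelial cells, however, RUSH can lag while other assays look normal, for reasons still unsettled. No number of RUSH replicates establishes a general defect, so spend your cultures on different mechanisms. Split each preparation among one RUSH cargo, an aggregated FKBP cargo released by its ligand SLF, and tagged endogenous ERGIC-53, which needs no release. Start with three preparations and about 20 cells per condition, calculate treated-to-fed ratios separately for each assay, and require slowing in all three.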